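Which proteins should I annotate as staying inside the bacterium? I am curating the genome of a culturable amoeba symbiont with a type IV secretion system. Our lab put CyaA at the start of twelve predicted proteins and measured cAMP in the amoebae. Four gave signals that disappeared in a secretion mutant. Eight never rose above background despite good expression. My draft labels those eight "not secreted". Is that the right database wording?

Such flat readings come from nonsubstrates, but also from real substrates whose tag blocks export without harming expression. Label the eight "inconclusive". Despite the usual C-terminal signal, some proteins move efficiently only with CyaA placed last, and family resemblance cannot tell you which. Make that reversed fusion for each, keeping the vector and promoter, and check expression. Accept delivery if it repeatedly exceeds background and drops in the mutant. When both expressed versions fail and controls work, use "translocation not detected", listing the orientations and time points.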